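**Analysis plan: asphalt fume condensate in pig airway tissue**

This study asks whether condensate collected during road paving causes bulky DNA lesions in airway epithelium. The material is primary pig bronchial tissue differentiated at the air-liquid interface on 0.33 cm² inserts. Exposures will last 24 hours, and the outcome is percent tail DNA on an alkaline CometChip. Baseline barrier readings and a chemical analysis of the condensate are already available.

**Rationale.** Hydroxyurea (HU) and cytarabine (AraC) make excision repair visible as strand breaks. The standard 1 mM/10 µM suits bronchial monolayers but elevates background after differentiation, which could conceal a condensate effect. Our provisional condition is therefore 0.25 mM/2.5 µM. Support for it is narrow, and we will verify it in pig tissue.

**1. Titrate the inhibitors.** Basal medium will contain 1, 0.5, 0.25, 0.125 or 0 mM HU throughout exposure, at a 100:1 molar ratio to AraC. After mucus removal, inserts at each level will receive apical vehicle (buffered saline, 0.5% DMSO) or 25 µL of 7.5 µg/mL benzo[a]pyrene. Concentration times volume divided by area gives 0.57 µg/cm². Much lower doses may go undetected.

**2. Recover the cells.** Scraped cells will be digested in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. We will add trypsin inhibitor, disperse, dilute and load 40 µm microwells, minimizing time at room temperature before lysis and electrophoresis.

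**3. Fix the condition.** Each insert contributes its median tail DNA. The chosen pair must reveal benzo[a]pyrene damage, cause no cytotoxicity itself and keep vehicle values from exceeding 20–30%. We anticipate about 20% with inhibitors and 10–20% without. A new animal or medium requires another pilot.

**4. Test the condensate.** Condensate dilutions and a reference series of 0.04–1.14 µg/cm² benzo[a]pyrene will run with and without inhibitors. Every dose will be compared with the vehicle from its own arm.

**5. Check validity.** CYP1A1 induction will assess metabolic competence. Apical lactate dehydrogenase and barrier resistance will flag cytotoxicity, particularly at top doses with inhibitors. Ethyl methanesulfonate should be positive in both arms and therefore cannot confirm trapping.

**6. Interpret.** An inhibitor-dependent increase will be reported as supporting excision repair, without identifying any adduct.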